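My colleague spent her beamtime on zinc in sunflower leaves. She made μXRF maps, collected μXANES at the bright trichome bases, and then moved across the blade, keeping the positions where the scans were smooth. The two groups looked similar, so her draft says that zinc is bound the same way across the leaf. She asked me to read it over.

The claim goes beyond her data. By keeping smooth scans, she probably compared very rich sites with moderately rich ones. These can agree even when a different ligand dominates the leaf, because dim tissue may contain most of the zinc. She should record bulk XANES with a broad beam on matched intact leaves and compare it with the trichome spectra, using shared standards and calibration. Any leafwide conclusion belongs to the bulk spectrum. Otherwise, she should report her sites with their relative counts and say that overall speciation remains unknown.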